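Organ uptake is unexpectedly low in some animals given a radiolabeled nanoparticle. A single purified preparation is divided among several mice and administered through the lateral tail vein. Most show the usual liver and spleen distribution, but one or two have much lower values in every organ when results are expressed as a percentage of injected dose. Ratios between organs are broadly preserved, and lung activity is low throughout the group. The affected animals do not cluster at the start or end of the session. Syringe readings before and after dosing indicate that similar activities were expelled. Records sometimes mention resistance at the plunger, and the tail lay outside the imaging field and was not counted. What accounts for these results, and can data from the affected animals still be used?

Partial extravasation in the tail is much the likeliest explanation. Syringe readings show what was expelled, but activity left around the vein never circulates, so every organ falls by the same factor. Plunger resistance supports this, while low lung uptake and the lack of an order effect argue against aggregation or a deteriorating preparation.

Whether the data are usable depends on what you can recover:

- If tails or carcasses remain and are still countable, measure the tails, correct for decay and subtract that activity from the injected dose. High tail counts in the affected mice would confirm the cause.
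- If you have quantitative images covering the rest of the body, normalize all animals to imaged activity and label it accordingly. This approximates delivered dose only if little was excreted.
- Otherwise, keep the organ ratios but exclude these animals from absolute uptake estimates. Report the suspected extravasation and show results with and without them.

Be cautious with kinetics even after correction, since a tail depot can slowly release particles or free label.

Next time, warm the tail, use a catheter checked with a saline flush, and stop at any resistance or blanching. Count every tail and set an exclusion threshold beforehand, such as more than 10% of the dose retained.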